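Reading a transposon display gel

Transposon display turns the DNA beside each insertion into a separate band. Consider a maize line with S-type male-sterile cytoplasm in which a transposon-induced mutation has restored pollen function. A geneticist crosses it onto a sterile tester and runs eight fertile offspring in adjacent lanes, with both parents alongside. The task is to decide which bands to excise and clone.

Excise father-specific bands present in at least seven of the eight lanes. Disrupting any of many genes restores pollen, and only restored pollen sires offspring, so an empty lane may represent a newly selected restorer. At an illustrative exception rate of 4%, demanding all eight loses the correct band over a quarter of the time. The real rate is uncertain, so track it as you genotype. Verify each absence by PCR, then test that plant for allelism with a carrier. A nonallelic restorer leaves the band in contention, whereas an allelic one counts against it.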